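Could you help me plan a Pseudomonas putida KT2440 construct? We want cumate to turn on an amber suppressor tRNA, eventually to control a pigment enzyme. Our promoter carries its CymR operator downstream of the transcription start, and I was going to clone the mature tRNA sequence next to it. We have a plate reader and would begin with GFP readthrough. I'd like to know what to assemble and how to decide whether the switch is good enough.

I would make one addition: a hammerhead ribozyme between the CymR operator and the tRNA. Your present design relies on RNase P treating operator RNA as a leader and delivering enough mature suppressor. In E. coli, that reliance can end in complete loss of function for supP under the LldR promoter, and the hammerhead restores activity there. Applying it to your organism and promoter is an extrapolation, so the plan includes a test.

1. **Draw the main cassette.** Hold the operator in its current position, then add the ribozyme and the tRNA. Make the hammerhead's 5′ arm complementary to the first few tRNA bases. Confirm on the map that cleavage leaves the tRNA's own first nucleotide at the new end. Don't substitute a native leader on trust, as its ability to rescue such fusions hasn't been established.

2. **Prepare three comparisons.** Use the same backbone for your original direct fusion, a constitutive copy of the suppressor, and an empty vector.

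3. **Choose the reporter and host.** Express GFP constitutively, with one amber stop at a site that tolerates the inserted amino acid. Use cells with intact release factors and no other suppressor.

4. **Measure.** Grow all four strains with and without cumate, and record fluorescence per optical density. Induced signal above the empty vector shows useful suppression. Uninduced signal above it shows leak.

5. **Choose the cassette.** A direct fusion with ample output and tolerable leak is fine to retain. A poor direct fusion beside a working ribozyme cassette means that you should adopt the latter, although that result won't reveal the mechanism.

6. **Resolve any failures.** Signal from the constitutive suppressor alone sends you back to the cumate promoter and the hammerhead. No signal from any strain means that the assay needs attention.

Start with the ribozyme cassette as your default, and move to the pigment enzyme once it passes the GFP test.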